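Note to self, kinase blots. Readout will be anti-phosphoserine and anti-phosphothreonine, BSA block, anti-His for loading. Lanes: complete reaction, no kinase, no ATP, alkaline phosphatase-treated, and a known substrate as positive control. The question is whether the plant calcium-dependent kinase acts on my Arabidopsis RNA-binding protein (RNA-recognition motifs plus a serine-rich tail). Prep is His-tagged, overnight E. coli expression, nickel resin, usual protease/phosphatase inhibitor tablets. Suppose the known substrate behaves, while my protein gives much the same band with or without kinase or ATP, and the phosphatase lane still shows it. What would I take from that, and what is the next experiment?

A band that survives omission of kinase and ATP was not made in this reaction. The no-kinase lane also excludes autophosphorylated kinase running at the same position as its sole source. So what else would put it there?

The antibodies could be binding unphosphorylated protein, a real risk with a serine-rich tail presented as a concentrated, purified band. BSA avoids the phosphoprotein background of milk but does nothing about that. Alternatively, the protein could have acquired phosphate during overnight expression. Extensive serine phosphorylation by E. coli is less likely, but does the phosphatase lane exclude it?

Only if the phosphatase worked. The prep contains phosphatase inhibitors, which the nickel washes would largely remove if they were confined to lysis, but which could persist if used in later buffers. No lane demonstrates phosphatase activity in that sample. Cross-reactivity and undigested phosphate could therefore give identical blots.

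Does the lack of an increase mean the kinase ignores my protein? The known substrate shows that the kinase, calcium and ATP are adequate. Yet a real substrate could look unchanged too, because one new phosphate might vanish against the background, or sit in a sequence these antibodies recognise poorly. Equal anti-His signals would settle loading and neither of those problems.

Repeating the phosphatase treatment might explain the band while leaving the kinase question open. Labelled ATP addresses that question directly, since neither antibody binding nor phosphate already present can contribute signal.

I would call the blot uninformative about whether this protein is a substrate, and next run the reaction with gamma-32P ATP, followed by SDS-PAGE and autoradiography, keeping the no-kinase and known-substrate lanes. The one addition is a kinase-only lane, because these kinases autophosphorylate. If that band overlaps my protein, I would separate them on a different gel percentage before interpreting anything. Kinase-dependent label in my protein would establish it as an in vitro substrate. No label, with the known substrate labelled, would argue against phosphorylation of this preparation under these conditions.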